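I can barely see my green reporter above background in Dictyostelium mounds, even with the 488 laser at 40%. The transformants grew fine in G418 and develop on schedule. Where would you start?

My first bet is low expression, since G418 resistance doesn't guarantee a bright reporter. Image your mounds beside the untransformed parent at identical settings, then dissociate some in phosphate buffer with 10 to 20 mM EDTA and compare single cells.

- If the cells are dim or only a few are bright, screen a dozen clones at the mound stage, or raise G418 from the usual 10 to 20 or 40 µg/ml during growth. Check that your promoter is active in mounds.
- If single cells are clear but mounds are poor, improve the imaging. Invert a piece of agar onto a coverslip, use a high numerical aperture objective, collect at about 500 to 550 nm and, on a confocal, open the pinhole to 2 Airy units. More laser also raises autofluorescence.
- If the parent glows strongly, grow cells overnight in low fluorescence medium or on bacteria, wash well and develop on thin non-nutrient agar. HL5 and filters both add background.
- If a constitutive reporter is bright during growth but fades in mounds, blot both stages for the tag to distinguish lost protein from lost fluorescence. mNeonGreen with its C-terminus free can fade during development, though not in every setup. If that's your reporter, check it against a version using the yellow protein Achilles, which works with the same optics.

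If no clone is usable, sequence the construct and rebuild with a Dicty codon-optimized GFP proven in development. For a weak promoter, mCherry avoids much of the background.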